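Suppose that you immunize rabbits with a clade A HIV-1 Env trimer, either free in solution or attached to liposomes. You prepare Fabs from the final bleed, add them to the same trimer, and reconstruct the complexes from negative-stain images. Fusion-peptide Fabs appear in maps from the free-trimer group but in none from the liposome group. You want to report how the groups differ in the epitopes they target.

1. Do the liposome rabbits lack fusion-peptide antibodies?

You cannot yet tell. Maps made with the immunogen can overlook responses, particularly at conserved gp41 sites, even when all the rabbits agree.

2. What should you do next?

Map each rabbit from both groups on another native-like clade A trimer that its serum recognizes, keeping the two complexes separate and the conditions alike.

3. Which results belong in the comparison?

Use both sets and their union, because each trimer can reveal sites the other misses. If the contrast disappears, liposomes may have changed only how readily those antibodies are seen.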